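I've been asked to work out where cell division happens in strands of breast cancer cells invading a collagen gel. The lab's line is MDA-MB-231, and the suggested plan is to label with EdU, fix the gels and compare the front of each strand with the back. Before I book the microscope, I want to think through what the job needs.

I need a marker of mitosis itself. In this system, DNA synthesis is concentrated toward the back, yet forward drift during G2 leaves the leaders dividing most often. EdU alone would send me to the wrong end, and a two-color FUCCI fraction could hide the difference by pooling S with G2.

The pattern isn't the same in every lab, so I'll test ours by scoring EdU and phospho-histone H3 at each position in independent preparations. If they agree, I can keep using EdU. If they don't, I'll map divisions with phospho-histone H3.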